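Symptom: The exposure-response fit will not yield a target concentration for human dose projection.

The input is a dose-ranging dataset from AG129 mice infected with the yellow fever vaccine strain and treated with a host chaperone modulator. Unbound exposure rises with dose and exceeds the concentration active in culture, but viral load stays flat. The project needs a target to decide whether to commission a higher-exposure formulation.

Possible cause: The fit assumes that enough drug will eventually produce a response. These mice lack type I and II interferon receptors, and a chaperone modulator may depend on them indirectly. The curve could then stay flat at any exposure, and a better formulation would achieve nothing.

Remedy: Suspend the projection and run matched concentration series in primary macrophages from AG129 and wild-type animals, staying below cytotoxic levels. Both must support measurable replication. Express each point as log10(vehicle titer / treated titer) against its own strain's control, and test whether the treatment effect depends on strain.

A response seen only in wild-type cells makes this mouse dataset unsuitable for setting a human dose. Seek a target in interferon-competent systems, beginning with primary human cells. A response in both strains makes true failure in vivo more likely, while no response in either suggests an effect specific to cell type.

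This failure mode is suggested rather than proven, and strain background can also explain a gap. Check with background-matched knockouts, and do not advance the compound on this result alone.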